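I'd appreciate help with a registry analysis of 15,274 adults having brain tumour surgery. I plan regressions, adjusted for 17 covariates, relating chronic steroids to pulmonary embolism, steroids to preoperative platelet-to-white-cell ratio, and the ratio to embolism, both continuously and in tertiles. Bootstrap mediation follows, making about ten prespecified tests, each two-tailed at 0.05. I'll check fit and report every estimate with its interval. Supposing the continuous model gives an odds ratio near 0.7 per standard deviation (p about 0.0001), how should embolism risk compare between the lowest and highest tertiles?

An odds ratio of 0.7 per standard deviation means that risk falls as the platelet-to-white-cell ratio rises, so the lowest tertile should have the most embolisms. For a roughly normal variable, the means of the outer tertiles lie about 1.1 standard deviations either side of the overall mean, or 2.2 apart. With an approximately linear trend in the log odds, the lowest tertile's odds are then (1/0.7) raised to the power 2.2, which is about 2.2 times those of the highest. Pulmonary embolism is uncommon, so you can read that as nearly the same risk ratio.

With about ten tests at 0.05, it is fair to wonder whether the starting association is a chance finding. If all ten were independent and no effects were real, you would have about a 40% chance of at least one significant result. That would matter for a p value of 0.03, but yours is about 0.0001. Even a Bonferroni correction takes it only to 0.001, and that is conservative because several of your tests overlap. The tests are also prespecified and will all be reported, so you aren't picking a winner from a hidden pool. The tertile comparison uses the same patients and measurements as the continuous model, so it should show the same gradient, with somewhat less precision because grouping discards information.

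The straightforward reading holds. Expect roughly twice the adjusted embolism risk in the lowest tertile as in the highest, with the middle tertile in between. With the lowest tertile as your reference, that means odds ratios of roughly 0.7 for the middle and 0.45 to 0.5 for the highest.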